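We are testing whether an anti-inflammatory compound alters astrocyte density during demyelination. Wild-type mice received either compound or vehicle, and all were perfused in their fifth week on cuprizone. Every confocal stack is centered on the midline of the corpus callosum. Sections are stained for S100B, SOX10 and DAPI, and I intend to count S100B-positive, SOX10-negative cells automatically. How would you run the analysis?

A marker gives a useful count when it labels nearly all the astrocytes in the place and condition sampled. S100B falls short in the lateral corpus callosum, where something like a third of GFAP-positive cells can lack it. Your stacks all come from the demyelinating midline, where almost all of them express it, so go ahead with your plan.

Segment the DAPI nuclei in three dimensions and score S100B within them, taking advantage of the way it fills the nucleus and soma. Remove SOX10-positive cells to exclude oligodendroglia. Keep the field position and scoring rules the same throughout, and check a few stacks from each arm against manual counts made blind to treatment.

Divide each count by the sampled volume, average the stacks for each mouse, and compare compound with vehicle using the mouse as the unit. Report the outcome as the density of S100B-positive, SOX10-negative astrocytes at the callosal midline. The stain and images you already have are suitable for that comparison.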